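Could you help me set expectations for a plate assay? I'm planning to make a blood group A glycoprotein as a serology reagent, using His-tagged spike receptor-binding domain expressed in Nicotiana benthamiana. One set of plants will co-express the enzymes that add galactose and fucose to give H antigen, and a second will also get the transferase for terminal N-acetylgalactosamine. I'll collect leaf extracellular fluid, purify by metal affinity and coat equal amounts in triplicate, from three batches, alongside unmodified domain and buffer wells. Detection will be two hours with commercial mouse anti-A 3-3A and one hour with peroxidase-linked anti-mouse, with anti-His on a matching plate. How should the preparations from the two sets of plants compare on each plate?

Let's work out how much A antigen we need. If a well retains roughly 100 ng of a 30 kDa domain, we have about 3 pmol of protein carrying two glycans each. Even 1% conversion gives us tens of femtomoles of epitope, normally detectable with peroxidase, and the incubations are long enough.

What might run short is UDP-GalNAc, since plants have only a small supply and we aren't adding an epimerase or transporter. That could leave much of the H unconverted. But plant epimerases can make some from UDP-GlcNAc, and microgram quantities of product need only picomoles to nanomoles of sugar over several days. Supply would have to be nearly absent to blank the plate, so partial conversion is likelier.

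Could 3-3A bind H or the protein itself? It would have to do so nearly as well as it binds our A product to erase the contrast. Anti-A recognition depends on terminal GalNAc, precisely what distinguishes A from H-rich group O cells, so that is unlikely. Our H-only and unmodified wells also test both possibilities directly.

We should therefore see clear anti-A binding to the preparations from the second set of plants, with H-only and unmodified domain close to buffer. On the anti-His plate, both sets and the unmodified domain should give similar, strong signals, provided we read before saturation to make the comparison meaningful. That pattern demonstrates A antigen on comparably coated protein, although it won't tell us what fraction of the glycans carry it.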